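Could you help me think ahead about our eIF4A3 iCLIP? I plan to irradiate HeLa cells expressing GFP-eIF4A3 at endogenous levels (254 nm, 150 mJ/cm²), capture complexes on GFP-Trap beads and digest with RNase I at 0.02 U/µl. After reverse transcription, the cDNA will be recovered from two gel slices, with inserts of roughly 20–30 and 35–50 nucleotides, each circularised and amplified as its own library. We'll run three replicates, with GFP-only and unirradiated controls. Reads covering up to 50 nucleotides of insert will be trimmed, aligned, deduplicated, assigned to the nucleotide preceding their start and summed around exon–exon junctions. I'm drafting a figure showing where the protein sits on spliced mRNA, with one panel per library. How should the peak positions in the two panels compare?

My starting assumption is that reverse transcriptase stops at the crosslinked peptide, so both libraries should peak about 24 nucleotides upstream of the junction. But 254 nm light mainly crosslinks bases, whereas eIF4A3 grips the sugar-phosphate backbone. I would expect inefficient crosslinking at its true site, giving more weight to flanking crosslinks, readthrough and any partners surviving the GFP-Trap washes. Neither control corrects this.

RNase I also does more than shorten RNA. The exon junction complex shields its footprint, favouring cuts beside it. If fragment 3′ ends cluster just downstream, choosing a gel slice also chooses how far upstream the reads start. Readthrough cDNAs likewise start at an upstream cut. Circularisation adds some end preference, but hardly a systematic displacement.

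Is this large enough to matter? The slice midpoints differ by about 17 nucleotides. Fixed 3′ ends would shift starts by that much, and symmetrical extension by half, both comparable to or larger than the footprint.

I therefore expect the peaks not to coincide. The long library should peak roughly 10–20 nucleotides further upstream, probably more broadly, with the short library nearer the canonical −24 to −20 site. I would label the panels as read-start distributions and plot starts, centres and ends by insert length before assigning a binding position.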